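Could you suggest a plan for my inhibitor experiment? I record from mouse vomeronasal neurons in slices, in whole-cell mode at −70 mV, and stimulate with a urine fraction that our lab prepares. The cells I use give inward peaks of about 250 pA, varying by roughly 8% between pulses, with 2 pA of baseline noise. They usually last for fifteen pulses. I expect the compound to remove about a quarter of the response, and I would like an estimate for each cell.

Keep your stimulus. Ordinary dilute urine often gives just a few picoamperes, too little to resolve partial block, and then it pays to hunt for apical cells giving around 500 pA to 10 nM E1050, a sulfated estrogen. Your peaks are already 250 pA, so the expected loss of about 60 pA far exceeds your noise.

Give four pulses each in vehicle, compound and washout, allowing recovery between them. Calculate 1 − I(drug)/I(control) per cell and confirm reversal. Your standard error should be roughly 0.08 × √(2/4), or 0.06, which is adequate.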